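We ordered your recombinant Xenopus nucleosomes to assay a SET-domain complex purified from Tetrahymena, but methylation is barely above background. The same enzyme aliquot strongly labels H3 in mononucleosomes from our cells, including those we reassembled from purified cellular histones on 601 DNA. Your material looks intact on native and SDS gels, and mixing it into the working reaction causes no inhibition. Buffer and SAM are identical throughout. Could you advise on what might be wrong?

Your enzyme most likely needs something your histones have and ours lack, either a Tetrahymena sequence feature or an existing modification. Your controls argue against DNA, assembly or inhibitor problems.

I'd assemble recombinant Tetrahymena histones on 601 DNA and test them beside both substrates.

- If they work, sequence matters, since ciliate histones are quite divergent. Swap Tetrahymena H3 into Xenopus octamers first, trying both major H3 and H3.3.
- If they fail, suspect a modification, such as H3 acetylation, prior methylation or H2B ubiquitination, or a missing variant. Identify candidates by mass spectrometry, then test defined modified nucleosomes.

For a quicker clue, combine cellular H3/H4 with Xenopus H2A/H2B, and vice versa, to see which pair carries the requirement. Meanwhile, your reassembled nucleosomes remain a sound assay substrate.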